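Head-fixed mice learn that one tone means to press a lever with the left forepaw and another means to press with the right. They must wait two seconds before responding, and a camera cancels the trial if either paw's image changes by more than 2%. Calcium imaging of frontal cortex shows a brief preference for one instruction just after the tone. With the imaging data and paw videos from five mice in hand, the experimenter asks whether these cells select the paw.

Movements too small to cancel a trial can still differ by instruction, and their commands or sensory feedback can resemble selection. For each mouse separately, measure both paws' motion in accepted trials against a pre-tone reference. Predict the instruction from tone and delay motion using cross-validated linear discriminant analysis, and compare accuracy with shuffled labels. Where motion is informative, report the tuning as possibly movement-related. Base selection claims on whether the tuning also appears in mice whose motion decodes at chance, remembering that video cannot exclude isometric contraction.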